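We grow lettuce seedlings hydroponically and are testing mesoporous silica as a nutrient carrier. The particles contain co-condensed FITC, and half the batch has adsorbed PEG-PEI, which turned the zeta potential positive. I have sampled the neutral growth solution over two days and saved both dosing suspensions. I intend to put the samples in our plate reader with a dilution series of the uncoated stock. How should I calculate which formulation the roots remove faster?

Change the calibration first. You might expect a cationic surface to brighten fluorescein, but this coating can leave the particles about 5 to 20 times dimmer. An uncoated curve could suggest that roots had removed most of a dose that was still in suspension.

1. Check your own materials, since the evidence is limited and may not extend to nutrient solution. Read coated particles and identically incubated and washed bare ones at the same silica concentration and gain. Calculate R = (coated − blank)/(bare − blank).
2. Make a separate standard series from each dosing suspension in growth solution, including blanks.
3. Add NaOH to 1 M in every sample and standard, and rock them overnight. The silica dissolves, releasing the dye into the same alkaline surroundings.
4. Excite at about 490 nm and read at 520 nm. Concentration equals (signal − blank)/slope for that formulation.

Compare these concentrations over time, with plant-free vessels to account for settling and sticking. Remember that the assay measures total dye, including any that has leaked from the particles.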